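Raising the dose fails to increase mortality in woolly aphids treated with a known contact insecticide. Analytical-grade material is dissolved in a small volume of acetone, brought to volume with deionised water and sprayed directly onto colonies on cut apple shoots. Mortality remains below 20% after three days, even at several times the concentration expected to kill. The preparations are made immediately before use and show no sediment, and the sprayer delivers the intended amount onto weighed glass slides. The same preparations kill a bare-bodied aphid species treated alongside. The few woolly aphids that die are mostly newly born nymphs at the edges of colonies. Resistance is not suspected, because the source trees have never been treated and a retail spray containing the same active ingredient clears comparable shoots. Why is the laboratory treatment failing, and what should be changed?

The spray is almost certainly failing to wet the aphids' wax. Water with a little acetone beads off the wool, so raising the concentration delivers little more to the body. The retail product contains surfactants, while the bare-bodied species and newborn nymphs have little wax to protect them. Glass slides confirm delivery but say nothing about retention on a colony.

Add a non-ionic wetter, such as Triton X-100 or Tween 80, starting at 0.1%. Keep wetter and acetone constant across doses, spray to the same thorough coverage, and return to your original concentration range.

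To confirm the cause, put drops with and without wetter on colonies under a microscope. The old preparation should sit on top, whereas an adequate one soaks in and mats the wool. Then compare insecticide with and without wetter, acetone and wetter alone, and the retail spray. The blank matters because surfactants can kill aphids themselves, so use the lowest level that wets. Part the wool and prod the insects when scoring, as dead ones stay attached.

If wetting remains poor, try an organosilicone spreader at 0.025 to 0.05%. Failing that, gently brush off the wax and dose individuals topically in acetone, although this measures intrinsic toxicity rather than spray performance.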